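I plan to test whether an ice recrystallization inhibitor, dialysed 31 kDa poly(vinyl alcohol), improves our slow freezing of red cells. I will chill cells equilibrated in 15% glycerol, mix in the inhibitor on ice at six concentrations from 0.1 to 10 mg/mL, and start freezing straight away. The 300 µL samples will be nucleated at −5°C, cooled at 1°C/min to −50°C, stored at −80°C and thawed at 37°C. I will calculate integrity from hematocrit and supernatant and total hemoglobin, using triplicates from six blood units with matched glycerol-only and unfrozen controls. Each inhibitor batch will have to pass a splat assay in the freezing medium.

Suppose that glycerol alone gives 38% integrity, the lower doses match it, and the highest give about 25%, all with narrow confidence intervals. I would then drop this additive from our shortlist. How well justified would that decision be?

Freezing straight after mixing on ice would be unfair to an additive that had to enter the cells. But a 31 kDa polymer is not expected to cross the membrane, and its job is on extracellular ice. Once mixed, it should diffuse across the gaps between cells in seconds, while reaching nucleation takes minutes. Glycerol, which does need to enter, is already equilibrated. A longer incubation has little to offer.

Could the loss at high doses be an artefact? Even 10 mg/mL is only about 0.3 mM polymer, against roughly 2 M glycerol, so osmotic shock on addition is implausible. Dialysis should have removed acetate and methanol. Nucleating every sample at −5°C prevents PVA from changing the degree of supercooling, and the splat assay in the actual medium rules out an inactive batch or activity lost in glycerol.

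Nor am I likely to have missed a useful dose. Six concentrations spread logarithmically over a hundredfold range are about 2.5-fold apart, so any benefit would have to occupy a very narrow window. Freezing will concentrate the polymer severalfold in the remaining liquid, making underdosing less likely still, and going higher would mean following a worsening trend.

The assay has room to show improvement, since 62% of the control cells are lost. A fall from 38% to 25% removes a third of the survivors, far more than a small hematocrit error should explain. With matched controls across six units and narrow intervals, I believe both the flat response and the decline.

The reason is less certain. PVA may shape ice into damaging needles at high concentrations, or the main injury here may come from concentrated salts, which inhibiting recrystallization would not relieve. A 300 µL sample also thaws quickly, leaving less time for crystal growth than a full bag would. That limits how widely I can generalize, but my question was whether this polymer improves this protocol, and none of those explanations changes the answer.

On those results I would be confident in the decision. Active material gave no benefit at low doses and did harm at high ones, so it comes off the shortlist.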